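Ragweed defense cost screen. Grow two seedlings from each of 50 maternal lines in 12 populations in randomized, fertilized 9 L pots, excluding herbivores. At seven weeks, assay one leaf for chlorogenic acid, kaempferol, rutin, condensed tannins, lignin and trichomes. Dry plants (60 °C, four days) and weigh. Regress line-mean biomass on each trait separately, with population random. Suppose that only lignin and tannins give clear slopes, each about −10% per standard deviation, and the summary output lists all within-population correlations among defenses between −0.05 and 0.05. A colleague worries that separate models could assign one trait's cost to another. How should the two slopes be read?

Each slope measures how dry biomass differs among lines that differ in one leaf trait, so it also picks up the effect of anything correlated with that trait. The colleague's concern is sound in principle, and its size can be calculated. With standardized traits, the borrowed slope is approximately the other trait's effect multiplied by their correlation. Here that is at most 0.05 times 10%, or about 0.5 percentage points per standard deviation.

If tannins had no relationship with growth of their own, lignin would therefore give them a slope of only about half a percent in either direction, against the observed −10%. The same holds in reverse. For one trait to explain both equal slopes, the two would have to be almost perfectly correlated. The four other defenses, with weak slopes and equally small correlations, can add or conceal very little.

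Differences among populations could also link defense with size, and a random intercept does not remove such confounding perfectly. With 50 lines per population, however, population means are well estimated and the slopes are driven mainly by comparisons within populations. The reported within-population correlations are thus the relevant ones.

The two slopes should be read as separate, approximately additive associations: lines one standard deviation higher in either lignin or condensed tannins have about 10% less biomass under these fertilized, herbivore-free conditions. A joint model should return nearly the same estimates. This is consistent with a growth cost of each defense, although the regressions alone do not prove that making the compounds causes the reduction. Neither slope is plausibly borrowed from another measured defense.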